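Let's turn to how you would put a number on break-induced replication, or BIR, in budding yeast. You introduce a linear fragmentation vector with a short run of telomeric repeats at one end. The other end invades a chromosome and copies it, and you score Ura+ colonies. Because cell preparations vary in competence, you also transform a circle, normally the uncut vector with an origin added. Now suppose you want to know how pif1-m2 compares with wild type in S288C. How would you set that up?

Most of you would take the normal circle and divide by its colony count. It needs no repair, so surely it just reports uptake. In wild type and pol32 mutants, it does the job. But in pif1-m2, which has reduced nuclear Pif1 helicase, that circle can give no transformants. You can't divide by zero. And if the count is only depressed, your efficiency is inflated, so you might overlook a real defect.

These cells can be transformed. They give colonies with the ordinary plasmid pRS416, and they give measurable BIR with the linear vector. We suspect the circle's telomeric repeats, called the seed, because Pif1 acts at telomeres, but some other feature of that plasmid could be to blame.

So here is the procedure. First, choose pRS416 as your control for the whole comparison. It is centromeric, has no seed, and carries URA3 just as your vector does. Second, prepare competent cells of both wild type and mutant. Third, transform portions of each preparation side by side with equal amounts of linear vector or pRS416. A hundred nanograms works. Fourth, select on medium without uracil and count, allowing for any difference in the fraction plated. Fifth, divide each strain's vector transformants by its own pRS416 transformants. Finally, compare the mutant's ratio with the wild-type ratio you have just obtained.

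Now, somebody always wants to skip wild type because the lab already has years of those numbers. This is the part to underline. Wild-type efficiency changes when you change the control, probably because pRS416 transforms more efficiently. A bigger denominator makes a smaller ratio even when repair is identical. Compare a mutant on pRS416 with wild type on the old circle, and you could create a defect by arithmetic alone. Never pool those two kinds of values.

When you see pif1-m2 on your strain list, write pRS416 beside every strain, and give wild type its own new series.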